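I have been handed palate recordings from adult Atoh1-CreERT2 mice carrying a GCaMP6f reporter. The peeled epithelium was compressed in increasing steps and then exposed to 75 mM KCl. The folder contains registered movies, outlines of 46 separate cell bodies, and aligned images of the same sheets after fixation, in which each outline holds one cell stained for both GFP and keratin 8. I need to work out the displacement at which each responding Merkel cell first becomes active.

These traces arise because Cre switches on GCaMP in a cell and its descendants, and any of those cells will brighten when its calcium rises. In adult oral epithelium, Atoh1-CreERT2 can label mostly non-Merkel cells, and those also respond to compression. That causes trouble when someone picks regions by green fluorescence alone and calls them Merkel cells.

My outlines, however, each hold a single cell that stained for keratin 8 in the very sheet that was recorded. Their identity is established whatever else the driver labeled, so I can do the ordinary threshold analysis.

I will drop defocused frames, subtract background, and calculate (F − F0)/F0 for each cell, taking F0 from the baseline before each push. Cells that never recover will be excluded, and the KCl response will show me which quiet cells were alive. Using one response criterion throughout, I will record the smallest displacement that activates each cell. I will report these values as Merkel cell thresholds and list the viable nonresponders separately.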